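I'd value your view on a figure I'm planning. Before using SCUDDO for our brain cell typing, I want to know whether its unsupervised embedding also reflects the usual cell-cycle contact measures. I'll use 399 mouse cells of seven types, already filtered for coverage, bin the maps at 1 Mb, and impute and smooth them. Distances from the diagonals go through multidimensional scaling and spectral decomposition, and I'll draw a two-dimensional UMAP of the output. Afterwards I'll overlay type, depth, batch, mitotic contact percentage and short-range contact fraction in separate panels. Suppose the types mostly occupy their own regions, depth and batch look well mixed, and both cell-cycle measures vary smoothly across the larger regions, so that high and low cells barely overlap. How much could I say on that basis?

I first wonder whether UMAP could manufacture the pattern. It can stretch distances, tear a continuum and exaggerate gaps, but it never sees the overlaid values. To produce smooth gradients in both measures across several large regions, it needs neighbouring cells in the embedding to have similar values already. I would not interpret the width of any separation, but I find a projection artefact an unlikely explanation for the ordering.

Next I consider what the preparation does besides tidying the maps. Binning at 1 Mb collapses the shortest contacts into the first few diagonals, while imputation and smoothing spread signal between neighbours and affect sparse cells most. That could turn coverage into an apparent gradient, and differences in fixation or ligation could likewise shift short-range fractions. To explain a pattern this strong, however, those effects should also show in the depth or batch panels, and both are well mixed. Variation within type regions also means that I am seeing more than differences between type averages.

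Finally, I ask what the measures mean in these cells. Both summarize contact distance, conventionally below about 2 Mb for short-range contacts and about 2–12 Mb for the mitotic band. They come from the same maps as the embedding, so agreement is natural and is not independent confirmation of cell-cycle phase. If these are mature brain cells, most will not be dividing, and the gradients would more probably reflect other differences in chromatin folding. That limits the biological label, but your question about the measures themselves is unaffected.

I would say that the unsupervised embedding largely separates the annotated types and also reflects mitotic-band percentage and short-range contact fraction, with no evident organization by depth or batch. Your figure supports that qualitative statement. I would name the two measures in the caption, and would claim actual cell-cycle progression only with independent evidence that the cells are cycling.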